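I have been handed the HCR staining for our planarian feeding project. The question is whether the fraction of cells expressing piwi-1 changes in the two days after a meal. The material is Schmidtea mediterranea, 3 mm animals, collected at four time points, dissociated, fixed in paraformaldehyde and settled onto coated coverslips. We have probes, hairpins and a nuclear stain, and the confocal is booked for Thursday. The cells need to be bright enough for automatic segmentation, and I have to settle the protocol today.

I will run our usual HCR protocol for cells, with no extra tissue treatment.

The case that needs more is the intact worm, where cells buried in fixed tissue come out too dim to segment. There I would follow bleaching with DEEP-Clear S1 for 30 minutes at 37°C, since it improves both deep labeling and brightness, while proteinase K mostly helps penetration. I would also wash the probes out at room temperature for roughly triple the signal.

But these samples were dissociated. Each cell sits exposed on glass, with no overlying tissue for probes or hairpins to cross, and dissociated planarian cells label well without S1.

So I will permeabilize as we normally do, hybridize, wash, amplify, counterstain and mount in our regular glycerol medium. A no-probe coverslip will show me the background. All four time points get stained together and imaged at the same settings. Then I will segment the nuclei, score piwi-1 signal around each one, and report the positive fraction for each biological replicate.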